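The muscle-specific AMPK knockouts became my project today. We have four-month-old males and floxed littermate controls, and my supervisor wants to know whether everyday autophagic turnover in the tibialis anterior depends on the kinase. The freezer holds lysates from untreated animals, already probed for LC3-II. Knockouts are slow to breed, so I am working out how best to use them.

A resting band cannot show turnover, and I should spend no knockouts until the blockade works here. Fed controls go first, receiving vehicle or colchicine at 0.4 mg/kg/day for two days. Muscle LC3-II normally climbs, although not in every lab's hands. A convincing climb lets everyone stay on chow while I compare the drug-induced increase across genotypes. A flat response could conceal a real defect, so I would add approved, monitored arms fasted during dosing, as I would for a question about induced flux. Going to 0.6 mg/kg is out because it can be lethal.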